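A biologist who sees a protein band slightly above its predicted size will usually assume that sugars are attached. For proteins that cross a membrane many times, however, the band may be an aggregate created by heating in detergent. The unaltered protein runs lower and looks like a minor component.

The general difficulty is that conditions strong enough to open a molecule up can also let its exposed parts react, before anyone has seen the intended form.

**Exercise**

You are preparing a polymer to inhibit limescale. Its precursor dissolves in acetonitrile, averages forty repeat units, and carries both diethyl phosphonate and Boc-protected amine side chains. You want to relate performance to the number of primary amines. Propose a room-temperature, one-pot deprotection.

**Solution**

Deprotection corresponds to the detergent treatment, and the amines to the exposed protein surfaces. The standard reagent, bromotrimethylsilane (TMSBr), generates two ethyl bromides per phosphonate. These can alkylate amines as Boc comes off, and a base-free mixture may be insufficiently acidic to stop them. We should therefore suspect that the polymer would have fewer primary amines than calculated. Dialysis could not remove defects attached to the chain.

The biologist can use cooler, gentler extraction, but this side reaction occurs without heating and needs a scavenger. Use 3-mercaptopropyl silica together with triethylamine. Per phosphonate, start with three to four equivalents of thiol and six of base in dry acetonitrile, then add about five of TMSBr at 0 °C and let the slurry warm. After cleavage, filter, evaporate and treat with aqueous methanol, washing the silica to recover polymer. The method comes from small piperidines, so run a pilot and look for N-ethyl NMR signals, first removing triethylammonium salts, which mimic them.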